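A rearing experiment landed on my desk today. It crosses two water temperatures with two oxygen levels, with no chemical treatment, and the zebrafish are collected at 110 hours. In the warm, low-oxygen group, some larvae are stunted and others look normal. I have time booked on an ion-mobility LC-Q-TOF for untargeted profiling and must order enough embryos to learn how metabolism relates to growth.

My instinct is twenty per tube, but that would blend stunted and normal fish, erasing the contrast I'm after. It may buy nothing, either, since a sensitive instrument can get as many filtered features from one larva as from ten.

I'll score each fish and extract it alone in 500 µL of 80% isopropanol, taking 8–12 per condition. Only my quality-control reference gets pooled. Reports from elsewhere conflict, so I'll compare one, two and ten larvae on this machine first and reconsider if singles clearly miss metabolites I need.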